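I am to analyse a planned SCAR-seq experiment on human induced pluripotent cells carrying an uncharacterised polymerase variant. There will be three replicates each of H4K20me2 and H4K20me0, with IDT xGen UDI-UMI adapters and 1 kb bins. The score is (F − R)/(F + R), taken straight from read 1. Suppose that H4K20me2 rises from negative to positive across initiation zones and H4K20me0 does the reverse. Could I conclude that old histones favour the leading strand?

Two opposing marks feel like independent confirmation, but both pass through one rule for turning reads into strands. An error shared by all measurements leaves their relationships intact. Opposites stay opposite and repeats still match, even with the entire plot upside down.

So the two marks would tell me that old and new histones separate, without telling me which goes where. Comparing them with fork directionality would not help, since I don't know what this variant ought to do. If read 1 is the complement of the nascent strand, my apparent leading bias is really a lagging one.

That is the likelier reading, because SCAR-seq with xGen UDI-UMI adapters is reported to sequence the complement. I know of no explanation or direct adapter comparison, so I want confirmation in our hands. I will negate the score once, to (R − F)/(R + F), and request an H4K20me2 library from mouse MCM2-2A cells with the same adapters. Through my pipeline, its known leading bias should give a negative left flank and a positive right flank. I will call the human variant lagging-biased only if its H4K20me2 profile runs opposite to that control.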